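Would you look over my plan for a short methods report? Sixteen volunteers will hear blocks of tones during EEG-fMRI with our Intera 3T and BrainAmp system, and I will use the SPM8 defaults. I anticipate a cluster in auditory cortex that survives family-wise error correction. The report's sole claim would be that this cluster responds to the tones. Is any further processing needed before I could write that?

Your planned processing is enough for that claim. With this equipment, dark cortex can fall outside SPM's mask and go untested, which misleads people who say a region is inactive, describe how far activity extends, or call it one-sided. You will say only that a detected cluster responds. Its voxels must have been inside the mask to be detected, and missing cortex elsewhere would not undo that evidence. Fit the usual models without rescaling, apply your planned correction, and report the cluster as responding to the tones if it survives.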